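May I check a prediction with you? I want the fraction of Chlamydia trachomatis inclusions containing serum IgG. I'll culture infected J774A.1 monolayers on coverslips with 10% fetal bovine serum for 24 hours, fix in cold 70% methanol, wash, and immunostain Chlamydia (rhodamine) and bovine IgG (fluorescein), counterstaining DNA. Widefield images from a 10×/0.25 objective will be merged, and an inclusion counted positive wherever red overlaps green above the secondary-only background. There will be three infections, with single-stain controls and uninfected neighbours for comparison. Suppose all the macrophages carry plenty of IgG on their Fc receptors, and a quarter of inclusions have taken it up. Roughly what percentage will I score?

Let me think about what each pixel contains. A 0.25 NA objective has a depth of field of roughly 10 µm, about the thickness of a macrophage, and widefield collects out-of-focus light as well. An inclusion at 24 hours is only a few micrometres across, with plasma membrane above and below it. If that membrane carries plenty of IgG, green will land on the same pixels as red whether or not the inclusion contains any.

Would the threshold rescue it? Secondary-only background lacks the specific IgG signal, so receptor-bound IgG should clear it easily. Washing may remove some, but methanol will fix what remains in place. Single-stain controls check for bleed-through, and uninfected neighbours would simply be green too. Neither tells you the depth of the signal.

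To recover the true quarter, you'd need high-NA confocal stacks, scoring green within the inclusion boundary, ideally with surface IgG labelled in another colour before permeabilisation. With the present method, I'd expect you to score close to 100%.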